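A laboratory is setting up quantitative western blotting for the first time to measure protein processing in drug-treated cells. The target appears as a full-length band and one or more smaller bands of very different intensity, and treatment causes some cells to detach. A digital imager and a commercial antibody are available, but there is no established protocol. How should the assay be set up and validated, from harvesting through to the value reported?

Report the fraction processed, using attached and detached cells together, with every band within its linear range.

1. Pool floating and attached cells, wash cold, and lyse in RIPA with protease inhibitors. Compare once with hot SDS lysis to exclude processing after harvest.
2. Measure protein by BCA, use a gradient gel, transfer to 0.2 µm PVDF and stain for total protein.
3. Validate bands using knockout or knockdown, vehicle and a known inducer. Drugs occasionally induce short isoforms that mimic fragments, so check that inhibiting the expected protease suppresses the smaller bands, and report them separately if their origin remains unclear.
4. Run twofold dilutions from 40 µg to find a load where all bands are linear, preferably using fluorescence. Otherwise, run two loads with a shared calibrator.
5. Subtract local background from unsaturated images and divide fragment signal by fragment plus full-length signal.
6. Report at least three independent experiments, also giving full-length signal normalised to total protein.

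Treat the fraction as a relative index, since fragments transfer and bind antibody differently.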